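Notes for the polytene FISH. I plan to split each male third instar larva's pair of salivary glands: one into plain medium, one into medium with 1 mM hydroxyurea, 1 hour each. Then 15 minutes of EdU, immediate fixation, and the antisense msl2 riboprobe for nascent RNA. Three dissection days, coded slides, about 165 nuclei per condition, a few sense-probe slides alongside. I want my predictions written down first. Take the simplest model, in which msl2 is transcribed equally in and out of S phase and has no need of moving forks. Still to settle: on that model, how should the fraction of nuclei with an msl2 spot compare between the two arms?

What makes a spot? My probe pairs with msl2 RNA concentrated at the locus, so I am detecting transcripts being made, or recently made, across many aligned chromatids. Hydroxyurea depletes deoxyribonucleotides and slows forks, but leaves the ribonucleotides that RNA polymerase needs. On my model, holding a nucleus in S phase gives it no reason to gain or lose a spot.

Could the drug hide the signal by shutting down transcription generally? It would have to push many loci below detection within about 75 minutes. At 1 mM, that is unlikely, since general toxicity usually takes longer or harsher exposure, and stress caused by dissection and culture is shared by the sister glands. If spots did disappear, I would check an unrelated nascent transcript before crediting replication, but I don't predict that loss.

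Could something else supply a spot? Stalled forks expose single-stranded DNA, which a riboprobe could bind. However, this would have to occur at msl2 itself, on many chromatids and in many nuclei, and the sense probe should pick up a similar signal. That seems remote, provided I don't denature the chromosomes and I include treated glands among the sense slides. Template number hardly differs either, as an hour's arrest prevents at most one doubling of the locus in a minority of nuclei.

So with no link to replication, I predict about the same fraction of msl2-positive nuclei in both arms, counting all scorable nuclei and comparing within larvae. That fraction needn't be 100%, because bursting and detection limits affect both arms. EdU incorporation should fall sharply with hydroxyurea, kept present during the pulse, confirming that the drug worked, while EdU-positive and EdU-negative control nuclei should show spots about equally often. A clear, reproducible loss of spots with hydroxyurea would count against the simple model.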